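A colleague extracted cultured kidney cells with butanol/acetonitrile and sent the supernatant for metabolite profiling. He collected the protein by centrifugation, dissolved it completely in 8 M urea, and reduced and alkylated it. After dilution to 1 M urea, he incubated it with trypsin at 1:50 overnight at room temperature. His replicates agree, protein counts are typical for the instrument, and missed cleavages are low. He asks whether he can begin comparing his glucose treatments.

Yes, he can. Overnight digestion at room temperature falls short when this solvent leaves protein aggregated on silica beads and it is digested there. In that case, 40–60 minutes with heat-stable rapid trypsin at 60 °C finds about a quarter more proteins, even though the overnight peptides may look more completely cleaved.

His protein, however, was fully dissolved in urea before it met the enzyme, and the conventional digest suits that material. Nothing needs repeating. He should keep the protocol, normalize the intensities and compare the treatments as planned.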